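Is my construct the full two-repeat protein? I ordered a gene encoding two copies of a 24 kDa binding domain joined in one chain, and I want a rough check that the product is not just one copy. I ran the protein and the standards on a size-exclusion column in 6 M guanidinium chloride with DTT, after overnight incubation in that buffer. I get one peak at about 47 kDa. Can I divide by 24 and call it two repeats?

A size-exclusion column measures hydrodynamic size, which tracks mass only when the sample and standards have comparable shapes. That is why dividing by a subunit mass is risky for folded assemblies. Compact, elongated or dissociating complexes can land on a convincing but incorrect integer, and one extra cysteine can change which complex forms. For that kind of question you would check the sequence and redox state, then measure mass directly at several concentrations.

Your protein and standards, though, were all run in 6 M guanidinium chloride with DTT. They are unfolded, reduced chains with comparable coil behaviour. Noncovalent partners have been separated and disulfides broken, so two short chains will not be travelling together as one long one. Elution under these conditions follows chain length well enough to distinguish 24 from 48 kDa.

So yes, go ahead. Provided the peak lies within your standards' range, 47 divided by 24 supports two repeats per chain. Report it as an approximate chain mass under denaturing, reducing conditions, which is all your question requires.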